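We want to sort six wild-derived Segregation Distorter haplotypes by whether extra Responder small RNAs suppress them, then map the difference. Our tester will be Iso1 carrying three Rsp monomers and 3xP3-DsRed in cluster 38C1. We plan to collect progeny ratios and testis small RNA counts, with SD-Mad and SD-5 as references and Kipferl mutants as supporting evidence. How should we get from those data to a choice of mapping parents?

A cluster insertion can overexpress its small RNAs while its phenotype stays hidden. Your tester does this: it raises testis Rsp small RNAs with DsRed in place, but weakens SD-Mad drive only after the cassette is removed. You would therefore misclassify your responsive reference, and possibly the wild haplotypes too. Interference from the marker's promoter is one unproven explanation.

1. Make the tester marker-free before classifying anything. Flank DsRed with loxP sites, cross to Cre, and recover two or three independent excisions. Use PCR to establish that each has lost the marker and kept the monomers.
2. Bring those lines, the marked allele and a Cre-exposed parental chromosome into one background. Agreement among the excisions guards against mapping something introduced by the Cre crosses.
3. Add an empty, marker-free insertion. The Rsp insertion costs the host cluster roughly a fifth of its output, so you need to separate disruption of the site from the effect of Rsp.
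4. Cross this panel to every haplotype, and calculate drive as SD-bearing progeny divided by total progeny. Expect the excised tester to weaken SD-Mad but not SD-5, which does not deplete Rsp small RNAs.
5. Sequence testes from the genotypes you score. Less than twofold overexpression is enough to affect SD-Mad, but describe any other haplotype as unresponsive only at the dose you supplied.
6. Admit Kipferl loss as supporting evidence only if replicated sequencing shows more Rsp small RNAs in testes of the scored genotype. The rise seen in ovaries is not consistent in testes, although a modest one remains possible. The knockout also affects other repeats and mildly weakens SD-5, so it cannot classify haplotypes by itself.

Choose as mapping parents one haplotype that is suppressed across the excision lines and one that is consistently unaffected by them.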